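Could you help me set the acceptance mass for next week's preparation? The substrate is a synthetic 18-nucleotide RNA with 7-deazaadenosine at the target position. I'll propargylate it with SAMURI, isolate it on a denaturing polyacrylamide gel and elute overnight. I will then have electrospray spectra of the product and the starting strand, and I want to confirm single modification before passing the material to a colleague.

Set it at 38 Da above your starting strand. With SAMURI and a gel in the same protocol, the first thing I check is the target base. Ordinary adenosine propargylated at N3 in short RNA goes from +38 Da to a still clickable +28 Da form by the end of purification. Your target is 7-deazaadenosine, whose propargylated product keeps its +38 Da through that procedure, so the standard calculation holds.

Here is how I would proceed.

1. Calculate the starting mass with the analogue included, remembering that it is about 1 Da lighter than adenosine.
2. Carry out the reaction, gel and elution as you propose.
3. Desalt the product and starting strand thoroughly, then acquire their spectra with the same settings.
4. Compare the deconvoluted masses. An increase of 38 Da corresponds to one propargyl group, while signal at the original mass is unreacted RNA.

When the main product peak matches +38 Da within your instrument's normal tolerance, accept it as singly modified and hand it to your colleague.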